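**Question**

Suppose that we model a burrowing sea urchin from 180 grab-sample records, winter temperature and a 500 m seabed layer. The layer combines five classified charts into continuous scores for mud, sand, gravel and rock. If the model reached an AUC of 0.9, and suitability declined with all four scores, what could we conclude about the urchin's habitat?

**Model answer**

Sites are being compared on a constructed score that more than one quantity can move. Whenever that is so, a difference in the incidental quantity can pass for a difference in the one of interest. In calcium imaging, estimates of how strongly activity propagates fall when few neurons are recorded, so thinly sampled animals can appear to have different brain dynamics.

Here, agreement among charts corresponds to neuron count. A sand score of 40 could mean partial sand or conflicting charts, and conflict spreads the score over several classes. An urchin living on poorly charted bottom could thus appear to avoid every sediment, or to favour boundaries. Consensus land cover layers have this weakness. For the seabed it is a suspicion, which a high AUC does nothing to dispel.

We cannot yet conclude either avoidance or boundary habitat. Calculate the maximum of the four scores in every cell, map it beside suitability, and compare its distribution at presences and background points, since there is no established cutoff. If suitable cells have low maxima, report that suitability is highest where the seabed class is uncertain. Then use independent video or sediment samples to distinguish real patchwork, unsuitable categories and charting errors.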